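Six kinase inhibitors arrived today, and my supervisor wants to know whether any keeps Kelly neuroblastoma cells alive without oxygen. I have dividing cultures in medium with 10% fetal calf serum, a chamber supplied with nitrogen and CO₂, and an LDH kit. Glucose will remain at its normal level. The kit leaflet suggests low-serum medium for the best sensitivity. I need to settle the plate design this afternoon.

My first requirement is an injury that a drug could prevent. With glucose available, the cells can still make some ATP, so damage depends on how much they spend. Serum keeps protein synthesis running hard. If I follow the leaflet, I may lower demand enough that even vehicle wells survive.

I will therefore keep the full 10%, skip any starvation, and deoxygenate the complete medium for about 15 hours before adding it. Cell-free wells will account for serum LDH. With a Triton maximum for each condition, my readout becomes 100 × (sample − blank)/(maximum − blank).

I cannot assume Kelly cells behave this way. The evidence is limited to one neuroblastoma line, and some glioma and lung cancer cells fare worse in hypoxia with less serum. My first plates will compare serum against none, in both atmospheres, at 24, 48 and 72 hours. I want substantial damage with some survivors.

Cycloheximide at 5 µg/mL will be my positive control. Since kinase inhibitors can also slow translation, I will measure protein synthesis for every hit before claiming a more specific mechanism.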